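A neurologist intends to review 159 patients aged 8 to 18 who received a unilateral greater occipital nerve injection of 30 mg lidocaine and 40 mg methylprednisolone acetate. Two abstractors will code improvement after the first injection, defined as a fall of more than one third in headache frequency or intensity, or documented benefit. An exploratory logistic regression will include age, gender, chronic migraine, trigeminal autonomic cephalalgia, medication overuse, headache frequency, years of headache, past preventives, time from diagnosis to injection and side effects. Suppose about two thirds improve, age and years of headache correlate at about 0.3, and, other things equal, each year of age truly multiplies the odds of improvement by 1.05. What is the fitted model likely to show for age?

Logistic regression needs enough independent variation in age to separate its effect from the others, so the overlap with years of headache is worth checking. A correlation of 0.3 inflates the variance by only 1.1, widening the standard error by about 5%. It would take a correlation near 0.87 to double it, so this overlap will neither hide nor create an association to any important degree.

The amount of information matters more. You have about 106 improvers and 53 non-improvers for ten predictors, which may inflate the coefficients slightly. Assuming an age standard deviation of roughly 2.5 years, the standard error for age will be about 0.07–0.08 on the log-odds scale. The true coefficient is only 0.049, or about two thirds of one standard error, giving roughly 10% power.

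You will most likely see a small, nonsignificant association with age. A typical result would be an odds ratio near 1.05 per year, with a 95% interval of roughly 0.91 to 1.22, and about a one-in-four chance that the estimate falls below 1. That reflects a modest effect in a small sample with a narrow age range, so report the interval without concluding that age has no effect.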